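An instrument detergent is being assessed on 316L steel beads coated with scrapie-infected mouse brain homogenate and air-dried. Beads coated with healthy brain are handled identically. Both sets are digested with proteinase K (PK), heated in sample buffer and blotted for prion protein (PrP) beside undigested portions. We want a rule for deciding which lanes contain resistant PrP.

Band intensity reflects how much PrP survives, whereas position reflects trimming. In suspension, resistant PrP survives and loses 6–8 kDa. Dried on steel, it can survive as weaker, unshifted bands, possibly because adsorption hides cleavage sites. Requiring a shift would therefore miss contamination.

If steel alone protected PrP, healthy-brain beads would retain signal too. So call PrP resistant, shifted or not, when both sets show clear signal undigested and only infected beads retain it after PK. Evidence for this pattern is narrow, so check it first on your own uncleaned beads.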